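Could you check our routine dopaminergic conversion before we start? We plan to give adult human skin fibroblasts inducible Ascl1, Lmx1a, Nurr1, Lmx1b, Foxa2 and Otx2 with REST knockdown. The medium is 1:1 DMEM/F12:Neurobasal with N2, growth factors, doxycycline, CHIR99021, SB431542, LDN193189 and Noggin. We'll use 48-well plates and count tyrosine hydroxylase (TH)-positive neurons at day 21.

With an established recipe, I always ask whom it was established for. A default causes trouble when it is applied to something whose optimum lies elsewhere. That happens with human glial progenitors, which look poor in NDiff227 with CHIR99021, SMAD inhibitors and valproate. They give about twelvefold higher TH efficiency in B27/Neurobasal with just growth factors and doxycycline.

You are starting from adult fibroblasts, however, and yours is the medium that suits them. The choice follows the starting cell. For yours, removing CHIR99021 lowers TH efficiency, and removing the whole cocktail sharply cuts neuronal yield. Go ahead with the N2 base and all four additives, maintain doxycycline throughout, and count at day 21 as planned.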